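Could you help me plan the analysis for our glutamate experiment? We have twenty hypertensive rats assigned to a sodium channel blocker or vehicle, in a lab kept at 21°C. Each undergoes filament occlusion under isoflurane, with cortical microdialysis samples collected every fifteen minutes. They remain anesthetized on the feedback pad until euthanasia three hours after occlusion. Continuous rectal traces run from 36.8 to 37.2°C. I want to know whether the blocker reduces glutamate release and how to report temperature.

You can use the standard comparison and report the temperatures you recorded. Unnoticed cooling becomes a concern when rats come off the pad and recover from isoflurane in a cool room. Their thermoregulation may still be impaired, so they can lose 2–3°C within the first hour. Your rats stay on the feedback pad until euthanasia, and the traces cover the whole experiment. There is no unwarmed recovery period in which that drop could happen.

Here is the plan I would follow.

1. Summarize each rat's mean temperature and range, and report these by treatment.
2. Calculate each rat's baseline glutamate from its samples before occlusion.
3. Subtract that baseline and calculate the area under the glutamate curve over the three hours, using the trapezoidal rule.
4. Compare those areas between groups with Welch's t-test, counting each rat once, and give the difference with its 95% confidence interval.

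Describe the result as an effect under isoflurane at a measured core temperature near 37°C. You need no temperature correction or additional warming pilot.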